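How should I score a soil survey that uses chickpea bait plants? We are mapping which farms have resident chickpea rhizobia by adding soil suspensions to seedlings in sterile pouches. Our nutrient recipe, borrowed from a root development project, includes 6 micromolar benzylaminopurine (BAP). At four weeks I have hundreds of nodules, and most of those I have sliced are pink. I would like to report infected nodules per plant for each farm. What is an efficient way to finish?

Accepted answer: The BAP in your recipe means that you need stained sections, including from the pink structures. This cytokinin can make chickpea produce pseudonodules with no rhizobia, and mature ones can have pink centres. Going by colour, you could tell a farmer that rhizobia are present in soil that has none. Peripheral vascular bundles occur in both types, and elongation only hints at a true nodule.

1. Raise three sets without soil: BAP alone as a negative reference, a known inoculant plus solvent as a positive reference, and solvent alone to expose contamination.
2. Total the swellings on each survey plant, then pick a random subset from that plant without regard to appearance.
3. Mount them in 3% agarose and take central vibratome sections at 100 micrometres. Razor sections will do if they clearly separate your references.
4. Use 0.05% toluidine blue at pH 4.4, letting the references determine how long to stain.
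5. Score a positive only where the central tissue has large cells stained dark purple inside. A negative requires several sections with nothing but smaller cells whose interiors stay clear. Stained outlines are irrelevant, and decayed pieces go down as unscorable.
6. Multiply the plant's total by the positive fraction of its subset. Never apply one farm's fraction to another.

Back this up by culturing around ten intact suspected pseudonodules from separate plants, with genuine nodules as a control. Surface-sterilise for five minutes in 1% sodium hypochlorite, rinse, crush, and incubate on rhizobial medium at 28°C. Growth alone settles nothing, so see whether the isolates nodulate sterile-grown chickpea seedlings without BAP.

The pink effect rests on little evidence, and how often it misleads when rhizobia are also present is unknown. Your BAP-only pouches will show whether your cultivar does it. Staining also says nothing about how well these rhizobia fix nitrogen. For the next survey, leave the BAP out.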